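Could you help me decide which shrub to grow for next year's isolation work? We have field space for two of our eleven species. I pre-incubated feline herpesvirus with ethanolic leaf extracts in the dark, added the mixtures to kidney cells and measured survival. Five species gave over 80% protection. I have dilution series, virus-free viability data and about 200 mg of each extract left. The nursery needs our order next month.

Most people would order the two most protective species, but that could commit your field to producing pheophorbide A. This chlorophyll breakdown product is common in leaf extracts, and around 0.1% by mass can explain strong protection against an enveloped virus, even with dark incubation. Before ordering, do the following.

1. Quantify it in each extract by HPLC at 650 nm against an authentic standard.
2. Titrate the pure pigment in three independent runs with your virus, cells and lighting. Fit P(c) = c^h / (EC50^h + c^h), where P is fractional protection and h is the slope.
3. Calculate c as extract dose times pigment mass fraction, and subtract P(c) from measured protection. Use non-toxic doses, diluting further if the prediction nears 100%.
4. Shortlist strongly protective species whose excess exceeds the combined uncertainty, starting from about ten percentage points.
5. Partition those extracts between ethyl acetate and water, repeat the comparison, and plant the two retaining the most excess.

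Excess could still reflect tannins or related pigments. Results differ among laboratories, so let your own curve show whether the correction matters.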